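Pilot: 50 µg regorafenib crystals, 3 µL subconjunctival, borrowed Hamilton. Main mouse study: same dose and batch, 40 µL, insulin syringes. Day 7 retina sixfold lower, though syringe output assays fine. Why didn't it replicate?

The volume is the likeliest reason. At the same dose of slowly dissolving crystals, a small, concentrated injection can deliver several times more to the retina than a large, dilute one. A mouse's subconjunctival space comfortably holds only about 5 to 10 µL, so the full dose can leave the syringe without staying beside the eye. I'd consider three explanations, in this order:

1. The 40 µL leaked out or spread widely, whereas 3 µL left a compact depot against the sclera. A broad bleb covers more sclera, but may also lose more drug to the orbit and to conjunctival blood vessels and lymphatics, even without a leak. Check the notes for wet lids or ballooning conjunctiva. Return to 3 µL (about 17 mg/mL) with a Hamilton and the pilot's needle size, since insulin syringes cannot measure that volume. Inject slowly and wait 30 seconds before withdrawing.

2. The pilot read falsely high. A concentrated depot easily contaminates retina during dissection, and just 0.01% of your dose is 5 ng in a few milligrams of tissue. Accidental scleral puncture would also inflate it. See whether one or two eyes drove the mean, and next time remove the depot, rinse the globe and change instruments before opening it.

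3. Dilution changed the suspension. The same vehicle delivers thirteen times more surfactant, which could speed clearance, while plain saline could cause aggregation. Compare both preparations under a microscope and keep the pilot vehicle.

The quickest way to separate these is to compare 3 and 40 µL directly, with one operator and about four mice per volume at each of two times, enough to show only a large difference. Match drug and excipient masses by diluting the pilot suspension with saline, checking that it stays dispersed. Shortly after dosing, blot the lids and assay the swabs, injection site and orbital tissue separately. On day 7, assay the residual depot, plasma and both retinas, using the untreated eye to estimate systemic delivery.

Poor initial retention at 40 µL points to leakage or overflow into the orbit. Equal retention with faster subsequent loss suggests greater clearance from the wider bleb. If carefully dissected retinas are low in both groups, distrust the pilot and consider intravitreal dosing if you need those levels.

Borrow the same Hamilton for this comparison, then buy your own. If the concentrated suspension clogs it, 5 µL at 10 mg/mL is a sensible compromise.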